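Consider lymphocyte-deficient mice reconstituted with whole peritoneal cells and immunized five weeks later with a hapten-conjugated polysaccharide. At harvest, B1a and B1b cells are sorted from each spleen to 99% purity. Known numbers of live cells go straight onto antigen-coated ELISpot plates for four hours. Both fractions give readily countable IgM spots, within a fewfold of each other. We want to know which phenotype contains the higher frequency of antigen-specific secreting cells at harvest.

Each spot arises from one cell secreting specific IgM while it rests on the membrane. If a well holds A cells of the B1a phenotype and B cells of the B1b phenotype, with secreting frequencies p and q, the expected count above background is S = pA + qB.

For a nominal B1a well containing N cells, of which a fraction m are B1b, this becomes S/N = (1 − m)p + mq. Spots per plated cell therefore estimate p with an error of m(q − p).

The size of m decides the analysis. When sorted B1a cells spend weeks in an empty host, CD5 loss or contaminant outgrowth can make m large, pulling the two groups' antibody responses together. One must then count both subsets in every recipient and relate specific IgM to each count. Support for that drift is limited and differs among laboratories, so anyone transferring sorted subsets should check by endpoint staining.

Here, however, the sort comes after the weeks in the host, and four hours allows no meaningful outgrowth. Thus m remains about 0.01, and the error is about a hundredth of the difference being measured. The same holds for B1b wells, so the usual calculation applies.

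1. Choose cell dilutions that give well-separated spots, and average the replicate wells.
2. Subtract the spots in matching control wells without antigen to obtain S.
3. Calculate secreting cells per million as 1,000,000 × S/N for each fraction.
4. Take the difference between the two log frequencies within each mouse, since both fractions share a spleen.
5. Apply a paired t test, and back-transform the mean difference and its confidence interval into a ratio.

This ratio directly answers which phenotype is richer in specific secreting cells at harvest. It makes no claim about whether those cells expressed CD5 before activation.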